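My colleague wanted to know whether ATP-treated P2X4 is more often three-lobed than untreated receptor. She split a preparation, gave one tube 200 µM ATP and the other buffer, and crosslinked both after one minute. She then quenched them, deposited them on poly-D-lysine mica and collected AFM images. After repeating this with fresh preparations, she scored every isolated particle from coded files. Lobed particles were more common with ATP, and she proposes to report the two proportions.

Her approach is suitable, and she can report them. Polylysine becomes a concern when a receptor has to react while attached to it. The coating may then hold subunits too tightly or take up ATP, making a working protein seem slow or insensitive.

Here, the order of operations settles the matter. The receptors met ATP in a tube and were crosslinked before they touched the mica. The coating therefore had no opportunity to interfere with the response. Its only job was to keep fixed particles steady for a still image, which it does well. Moving to a weakly binding surface would make scoring harder without benefiting this comparison.

She should divide the lobed count by the total scored for each condition in each preparation, then give the paired differences with their uncertainty. Coding the files and including all isolated particles already guard against favouring attractive shapes. Her figure should show representative particles without imposed symmetry. The conclusion should describe a difference in shape among fixed receptors at one minute, since these images establish neither a rate nor pore dilation.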